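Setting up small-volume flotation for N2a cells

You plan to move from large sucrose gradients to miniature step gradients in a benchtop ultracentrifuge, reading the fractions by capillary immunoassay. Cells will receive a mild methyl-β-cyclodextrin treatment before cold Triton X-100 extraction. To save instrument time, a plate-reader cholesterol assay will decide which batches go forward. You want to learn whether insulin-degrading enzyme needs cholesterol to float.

Likely trouble: The plate reading may reject batches in which the treatment worked. In N2a cells, mild cyclodextrin can displace this enzyme, and some flotillin, with no visible fall in bulk cholesterol. Phosphatidylcholine and sphingolipids meanwhile decline as shares of total lipid, yet adding cholesterol reverses the shift. A smaller rotor does nothing to remove this risk. Findings vary between laboratories, so test your own cultures.

What to do:

1. Fractionate every batch, whatever its cholesterol reading.
2. Compare time-matched vehicle with 5 mM cyclodextrin in serum-free medium for 30 minutes at 37°C, in at least three independent experiments.
3. Give extra treated dishes another 30 minutes at 37°C with or without 1 mM water-soluble cholesterol. Analyze both fully, looking for overloading and unaided recovery.
4. Assay membrane cholesterol, and measure phosphatidylcholine and sphingolipids by thin-layer chromatography against standards. Report amounts per milligram of protein, since shares cannot reveal absolute loss.
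5. Calculate the floating fraction of the enzyme and flotillin. Measure their membrane totals too, to separate movement from disappearance.

Why it happens: The cause is unsettled. Losing the other lipids might release the proteins, or cyclodextrin might remove surface cholesterol that the bulk assay overlooks. Neither rescue nor the lipid profile decides between these, and the procedure is the same either way. For separate evidence, reduce cholesterol synthesis genetically. A shift with the other lipids steady supports a role for cholesterol, though it does not explain how cyclodextrin acts.

What to conclude: Report cholesterol loss as a supported cause if the enzyme shifts, cholesterol alone falls, and add-back restores both while plain recovery does not. If nothing changes, measure surface cholesterol before increasing the dose. If the enzyme shifts with other lipids falling, or with no measurable lipid loss, report its flotation as cyclodextrin-sensitive.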